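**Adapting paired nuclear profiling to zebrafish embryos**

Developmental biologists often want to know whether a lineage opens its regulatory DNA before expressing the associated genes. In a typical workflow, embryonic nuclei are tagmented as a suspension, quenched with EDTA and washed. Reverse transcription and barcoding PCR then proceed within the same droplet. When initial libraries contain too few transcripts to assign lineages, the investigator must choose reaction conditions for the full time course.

Increasing MgCl₂ from 2 to 4 mM improves transcript capture, but on its own it lowers the share of ATAC reads falling in peaks (FRiP). Quenching and washing appear to leave some Tn5 and adapters behind. Magnesium can reactivate the enzyme on DNA freed by lysis, and the adapters can seed unwanted PCR products. An optimization scored only on RNA misses this damage.

The higher magnesium should therefore be accompanied by two reagents, added before droplets form. A decoy DNA duplex, at 1 µM final, sequesters Tn5 and must not be amplifiable by the assay primers. An adapter-complementary oligonucleotide, at 0.5 µM final, ties up free adapters and carries a 3′ block so that it cannot itself prime.

Direct evidence of rescue is limited to cultured mouse fibroblasts, so embryos require their own check. From one batch of nuclei, prepare a 2 mM reference and four 4 mM reactions containing no additive, decoy, blocker or both. At matched depth, a successful formulation retains the extra RNA UMIs with FRiP near the reference. Retitrate whenever the Tn5 load or primer design changes.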